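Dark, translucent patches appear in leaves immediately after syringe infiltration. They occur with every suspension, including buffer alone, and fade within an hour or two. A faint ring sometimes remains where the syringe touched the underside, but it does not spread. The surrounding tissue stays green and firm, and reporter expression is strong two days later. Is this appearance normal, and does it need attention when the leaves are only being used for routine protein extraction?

Yes, this is normal, and it needs no attention for routine protein extraction. The dark, translucent patches are liquid filling the air spaces in the leaf, which reduces light scattering until the water is absorbed or evaporates. The ring is a small pressure bruise from the syringe. Green, firm tissue and strong reporter expression show that the infiltration is working well.

Outline each patch with a marker while it is still visible, so you can sample within it later. When you punch discs, avoid the ring if convenient, and otherwise carry on as you are.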